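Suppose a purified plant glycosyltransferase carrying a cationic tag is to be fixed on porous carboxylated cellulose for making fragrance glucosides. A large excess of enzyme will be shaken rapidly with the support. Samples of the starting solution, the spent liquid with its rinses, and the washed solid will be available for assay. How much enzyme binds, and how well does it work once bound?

Measure both protein (P) and activity (A) in the starting solution (0) and the spent liquid with rinses (1). Under these conditions, counting vanished activity as bound gives roughly double the yield and half the effectiveness obtained from protein. Stability during shaking without support cannot exclude this.

Protein yield is (P₀ − P₁)/P₀, and activity yield is (A₀ − A₁)/A₀. Effectiveness is the washed solid's activity divided by [(P₀ − P₁) × A₀/P₀].

If A/P is unchanged, use either yield. If it falls, report both, call the activity yield apparent, and state that effectiveness is based on protein.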